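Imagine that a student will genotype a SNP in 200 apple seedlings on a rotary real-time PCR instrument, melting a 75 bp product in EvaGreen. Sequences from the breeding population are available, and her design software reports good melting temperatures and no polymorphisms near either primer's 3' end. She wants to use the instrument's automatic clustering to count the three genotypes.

**1. What has her design check missed?**

It ignores the rest of each primer. A target heterozygote that is also heterozygous under a primer, even at the 5' end, can melt abnormally and be difficult to classify. This is established for pummelo with LCGreen Plus on a LightScanner, and is something to check for in her system. She should align the population's sequences and move both primers clear of all known variants.

**2. How should she test the assay?**

She should inspect normalised and derivative curves from about 24 varied seedlings herself, and sequence representatives of every cluster with outside primers. Unusual heterozygotes are left uncalled and rerun beside a typical heterozygote and each homozygote.

**3. Suppose a second heterozygote shape survives the rerun. What follows?**

The repeat shows that the shape is real without revealing its cause. Under-amplification of a mismatched allele is likely, but an additional copy of the locus is possible. In either case, she should retire that assay and use a spare marker or sequencing.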